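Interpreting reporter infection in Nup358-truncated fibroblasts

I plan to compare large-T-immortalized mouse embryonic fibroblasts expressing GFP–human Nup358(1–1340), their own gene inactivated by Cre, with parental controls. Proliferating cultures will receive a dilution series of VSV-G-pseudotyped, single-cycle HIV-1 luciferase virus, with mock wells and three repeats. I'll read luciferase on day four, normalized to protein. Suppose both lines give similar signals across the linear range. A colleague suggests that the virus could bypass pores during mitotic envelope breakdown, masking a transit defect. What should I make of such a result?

Let's start with what this assay relies on. It was established largely in dividing human lines, and it needs entry, nuclear import, integration and expression to work, with signal proportional to successful infections. Our mouse cells support those steps. VSV-G supplies entry, and although mouse cyclin T1 supports Tat poorly, that handicap applies to both lines. A linear signal above mock tells us we have enough range.

Now we can weigh mitosis. Over four days these cells divide several times, so the opportunity exists. But to hide a substantial defect, mitotic entry would have to replace nearly all the lost pore traffic. Murine leukaemia virus has machinery for tethering to mitotic chromosomes, whereas HIV-1 normally uses pores even in cycling cells. Capsid-dependent import defects, including those from Nup358 depletion, are readily seen in proliferating cultures. We could miss a modest delay at day four, but complete masking of a major block is unlikely.

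We also rely on the cells really lacking full-length Nup358. Cre escapers would need to dominate the culture, or substantial protein would need to persist, to restore parental signals. That is unlikely in an established, rescued line, and a blot confirms it.

So we should take the result largely at face value: residues 1–1340 suffice for normal reporter infection in these fibroblasts, and the missing region, including the cyclophilin domain, is dispensable here. That does not make all of Nup358 dispensable or establish the same for human macrophages. An aphidicolin-arrested comparison would address our colleague directly, and I would expect similar signals again.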